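A cell biologist who finds histones in the chromatin fraction naturally assumes that other chromatin proteins have stayed there too. Yet YAP1, a gene regulator with a weaker grip, escapes during lysis and washing. It is then scored as soluble, although it was bound in the living cell.

A materials scientist may be equally reassured by polyvinyl alcohol fibres that stay intact in water after acid curing. Meanwhile, the peptides blended in to help cells attach are leaking out. Both workers have inspected the most resistant part of a sample and credited the rest with its resistance.

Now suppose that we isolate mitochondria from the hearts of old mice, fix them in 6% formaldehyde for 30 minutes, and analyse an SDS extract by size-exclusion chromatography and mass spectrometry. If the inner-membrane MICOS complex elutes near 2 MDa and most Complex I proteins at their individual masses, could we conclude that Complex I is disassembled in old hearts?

This inference also lets one structure answer for another through a treatment that removes anything loosely held. MICOS stands where the histones and fibres stood. Complex I subunits without covalent links would leave as YAP1 and the peptides do, and extraction damage would be attributed to age.

The conclusion would be unsafe. In cultured human cells, this fixation preserves MICOS while matrix-facing Complex I largely falls apart in SDS, probably for want of crosslinks. Isolated mouse mitochondria may behave differently, so establish whether fixation works on their matrix side. Include young hearts, inspect a known matrix complex, and separate part of each preparation natively. If Complex I is whole natively but monomeric after fixation and SDS, compare the ages using the native data.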